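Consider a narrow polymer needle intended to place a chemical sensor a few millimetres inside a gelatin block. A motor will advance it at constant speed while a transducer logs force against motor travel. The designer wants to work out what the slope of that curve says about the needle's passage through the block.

Measured force sums tip resistance and shaft friction, while travel includes both penetration and deformation. Slope alone therefore cannot isolate friction. For polyimide over 1.5 mm in agarose, blunt tips open cones and penetrate less, at up to roughly tenfold the force of sharp, thin tips cutting straight cracks. Labs' results differ, and gelatin needs its own check. So start sharp and thin, record withdrawal, and film dyed cracks, trusting images only if forces match undyed runs. Given substantial pull or a rise without cones, try lubrication and refilm. Given cones, sharpen the tip.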